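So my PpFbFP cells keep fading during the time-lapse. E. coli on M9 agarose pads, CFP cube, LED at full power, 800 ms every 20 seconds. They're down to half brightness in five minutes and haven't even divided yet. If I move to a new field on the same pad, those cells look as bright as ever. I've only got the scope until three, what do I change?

Cut the light dose, because this is photobleaching. Fresh fields are still bright, and flavin-based proteins like PpFbFP bleach readily under strong blue light.

1. Drop the LED to about 20% and the exposure to 200 ms, for roughly a twentieth of the dose per frame.
2. Take fluorescence every 5 minutes, which is usually plenty for expression and growth on M9. Keep phase contrast more frequent if you need it for tracking.
3. Recover signal with 2 × 2 binning and more gain. Cells only need to be clearly above background.
4. Focus in transmitted light, and check that the LED switches off between frames.
5. Test on a spare field by taking as many frames as your movie needs in quick succession. If brightness falls by less than about 10%, go ahead. Otherwise, halve the exposure or the number of frames.
6. Start the real run well away from anywhere you've illuminated, since those cells may also be damaged.

If the cells are too dim, go to 400 ms and image every 10 minutes. If you really need 20 second resolution, record short movies on successive fresh fields.

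Before you hand over at three, snap a previously unexposed field. Similar brightness and microcolony size there will show that the imaging neither bleached your cells nor slowed their growth.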